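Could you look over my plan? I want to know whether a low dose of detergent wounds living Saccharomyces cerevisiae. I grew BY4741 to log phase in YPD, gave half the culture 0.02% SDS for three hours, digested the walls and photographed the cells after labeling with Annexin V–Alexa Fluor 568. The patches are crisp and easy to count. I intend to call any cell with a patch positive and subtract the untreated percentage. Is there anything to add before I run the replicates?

Add a Calcofluor white channel. Unstressed yeast expose phosphatidylserine at their bud scars, and about half of a growing population has a scar, so your background could be tens of percent. Subtraction won't fix this. A mother that gains a wound was already positive, and SDS may change the proportion of mothers. Your current images cannot separate scars from wounds, so start with fresh cells.

1. Repeat the three-hour exposure alongside a mock culture.
2. Digest with about 50 µg/ml Zymolyase 100T in buffered 1.2 M sorbitol for 60–90 minutes at room temperature. Choose a time that lets the probe in but leaves scars visible.
3. Label with Annexin V for 20 minutes, follow with Calcofluor, and take z-stacks through whole cells in both channels.
4. Look at the chitin beside every patch. A ring is a scar, so reject that patch. A solid spot is what a wound accumulates, so keep that one. Rejecting all Calcofluor overlap would remove the damage you want to measure.
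5. For each culture, calculate 100 × (cells with at least one patch outside scars) / (all cells scored). Tally lysed and uniformly stained cells separately.
6. Verify that mock patches mostly sit on rings and that the extra SDS patches sit on spots. The evidence for scar staining is slim and comes from digested cells, so establish its frequency in your strain.
7. Test permeability in undigested cells by incubating for 15 minutes in DAPI medium with nothing added, SDS, 20 mM EGTA, or both. Calcium-dependent repair seems to shut wounds before much dye enters, so expect SDS alone to miss most of them. Strong uptake only in the combination supports wounding and quick resealing.

Report the fraction of cells exposing phosphatidylserine outside scars, which is not the fraction ever wounded. Treat the EGTA figure as supporting evidence, since chelation may itself make cells more vulnerable.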